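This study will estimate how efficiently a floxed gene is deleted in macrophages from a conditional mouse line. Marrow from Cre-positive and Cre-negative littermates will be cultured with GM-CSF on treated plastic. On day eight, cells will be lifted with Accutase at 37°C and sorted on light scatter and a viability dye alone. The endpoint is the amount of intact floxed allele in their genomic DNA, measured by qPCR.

The warm harvest will proceed as scheduled. Accutase at 37°C is a concern when surface staining intensity is the outcome, because it can reduce the CD11b signal, probably by proteolysis. Such experiments call for ten minutes at room temperature followed by gentle scraping. Here the outcome is genomic DNA, and no sorting gate uses a surface antibody. Trimming surface proteins cannot change the allele a cell carries, so viable recovery takes priority and no enzyme-free comparison is required.

Cells still attached after digestion will be gently scraped and combined with those already released. We will sort live singlets, extract DNA and amplify both the floxed segment and an unaffected reference locus in triplicate.

For each mouse, ΔCt will be the mean floxed-segment Ct minus the mean reference Ct. Subtracting the average ΔCt of the Cre-negative animals gives ΔΔCt. Provided both assays amplify with close to 100% efficiency, the deleted fraction is 1 − 2^(−ΔΔCt). We will present each animal's value and the group mean with its 95% confidence interval.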